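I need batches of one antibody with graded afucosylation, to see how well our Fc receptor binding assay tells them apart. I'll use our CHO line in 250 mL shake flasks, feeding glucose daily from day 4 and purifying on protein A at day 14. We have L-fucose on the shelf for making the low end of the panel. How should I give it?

Your panel depends on cells responding to one nutrient while you keep supplying a related one in bulk. In that arrangement, several doses that look well spaced on paper can all be tiny beside the main supply, and all do very little.

With daily glucose, a ladder of few-millimolar fucose boluses could therefore give you nearly identical batches. You would lose two weeks, or worse, blame the assay for failing to distinguish them. Fucose that does nothing that way can lower afucosylation when it takes the place of some glucose. Whether the ratio is responsible, or simply dose and timing, is unsettled, and not every lab sees the benefit.

Build your ladder by replacing 0, 8, 17, 33 and 67% of the glucose, by mass, at every feed. Pilot it first, alongside a bolus flask, to check how your line behaves. The highest level may cost about a fifth of the titer, so allow extra volume. Fucose is a poor fuel, and if glucose runs out you should reduce the fraction, because top-ups would change the ratio.

Measure complex afucosylation as total afucosylated minus high-mannose glycans, since fucose can lower both. Then make your batches at the fractions that give clearly separated values.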